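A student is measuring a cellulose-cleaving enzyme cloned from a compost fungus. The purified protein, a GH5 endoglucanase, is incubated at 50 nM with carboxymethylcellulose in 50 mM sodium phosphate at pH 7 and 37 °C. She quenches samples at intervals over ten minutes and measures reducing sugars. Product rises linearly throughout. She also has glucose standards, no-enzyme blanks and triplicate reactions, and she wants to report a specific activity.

**1. What is the usual approach, and where can it go wrong?**

The usual approach is to measure product formation in one convenient buffer and divide by time and the amount of enzyme. Its weakness is that it treats the buffer as a bystander. That can fail for lytic polysaccharide monooxygenases (LPMOs), which also cleave cellulose. In some of them, phosphate slows reduction of the active-site copper about tenfold and speeds inactivation during turnover with peroxide. The slower reduction lowers output only when the need for re-reduction becomes limiting, while early inactivation can cut the final yield despite a normal start. Such enzymes call for separate comparisons of reduction, initial rate and lifetime in phosphate and a reference such as MOPS.

**2. Does that concern apply to this enzyme?**

It does not. A GH5 endoglucanase is a hydrolase, which cleaves glycosidic bonds using water and two catalytic glutamate residues. It has no catalytic copper to reduce and uses neither ascorbate nor peroxide. The process that phosphate disturbs in LPMOs is absent, so the student can keep her buffer and analyze the data she already has.

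**3. How should she calculate and report the activity?**

First, she fits the glucose standards and checks that her samples lie within their range. Second, she subtracts the matching blank from each reading and converts the result to micromoles of glucose equivalents in the whole reaction, allowing for dilution. Third, she fits product against time for each replicate to obtain a slope in micromoles per minute. Fourth, she divides that slope by the milligrams of enzyme in the reaction. This gives units per milligram, where one unit releases one micromole of reducing ends per minute. Finally, she reports the mean and standard deviation, together with the substrate concentration, buffer, pH, temperature and reducing-sugar assay used.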